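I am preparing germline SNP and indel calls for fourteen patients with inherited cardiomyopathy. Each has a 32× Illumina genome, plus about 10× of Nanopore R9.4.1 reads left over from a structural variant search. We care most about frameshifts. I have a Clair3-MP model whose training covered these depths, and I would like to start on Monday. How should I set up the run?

Shallow R9.4.1 reads carry conflicting indel alleles in repeats, which blur clean Illumina evidence even for a model trained on your depths. Call these patients from Illumina alone. Joint calling could roughly triple your error, with indels suffering most. It pays when Illumina is below about 15×, or when Nanopore nears 30× and SNPs or duplications matter.

Results differ between labs, so check on a truth sample excluded from training and downsampled to your depths. Score SNPs and indels separately, and switch only if (1 − joint F1)/(1 − Illumina F1) is below one for indels.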